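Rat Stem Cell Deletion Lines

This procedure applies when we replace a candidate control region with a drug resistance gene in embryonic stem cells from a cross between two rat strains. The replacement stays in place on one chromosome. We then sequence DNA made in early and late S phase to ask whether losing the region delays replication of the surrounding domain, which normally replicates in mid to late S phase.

1. Select with a human PGK cassette, and confirm its origin from the sequence. The stock mouse PGK promoter can bring replication forward, which could cancel the delay you are seeking. Human PGK is much less likely to do so.

2. Use a compact marker with a polyA signal, facing away from long genes. Even human PGK can hasten replication when its transcript is long.

3. Insert the same cassette at that site without deleting anything. Our promoter choice rests on limited mouse evidence, so this line must show that it is neutral in rat.

4. Score each allele as log2(early/late) per 50-kb window in replicate cultures. Subtract the parental gap between alleles from the edited gap, because strains can differ naturally. Assess windows and the whole domain.

5. Repeat important negative results with more S-phase fractions, since two can conceal small shifts in very late regions.

6. Map nascent RNA by allele in both lines to detect readthrough. If the control shifts or the deletion raises transcription, excise the marker before drawing conclusions.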